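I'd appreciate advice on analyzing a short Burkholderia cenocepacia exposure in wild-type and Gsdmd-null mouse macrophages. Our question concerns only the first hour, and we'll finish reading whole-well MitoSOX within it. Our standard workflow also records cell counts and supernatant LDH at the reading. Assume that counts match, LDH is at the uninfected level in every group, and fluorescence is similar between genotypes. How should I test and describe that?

Go ahead with the ordinary comparison. Whole-well MitoSOX can mislead once one genotype has lysed more than the other, which is when glycine protection becomes useful. Your baseline LDH and matching counts place this reading before appreciable rupture, and your question stops at that time.

Normalize fluorescence to untreated cells, then test genotype and infection by two-way ANOVA with Holm-adjusted comparisons. If the values come out as you suppose, write that loss of gasdermin D makes no detectable difference to the mitochondrial ROS signal at this early time point.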